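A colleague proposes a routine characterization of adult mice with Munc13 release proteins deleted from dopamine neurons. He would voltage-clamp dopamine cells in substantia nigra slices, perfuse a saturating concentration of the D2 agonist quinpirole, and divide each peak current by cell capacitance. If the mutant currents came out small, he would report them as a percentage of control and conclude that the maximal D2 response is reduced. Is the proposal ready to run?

**Review.** The design supports the intended conclusion.

Small D2 currents in this line do need an extra test when they are evoked electrically and read as surviving dopamine release. In nigral slices, the α2 adrenergic agonist UK14,304 reversibly cuts the mutants' evoked current by around half and the controls' by around a sixth. A single percentage hides that imbalance, so such work calls for the agonist followed by the antagonist idazoxan in both groups.

Here the current is produced by quinpirole from the perfusion line. No axon has to release anything for the receptors to be activated, and the identity of the activating substance is known. Even a very small response would therefore raise no question about which cells supplied it, and the adrenergic drugs would lengthen each recording without informing his claim.

He should calculate current density as proposed, average cells within each animal, and express the mutant mean as a percentage of the control mean, using animals as the replicates. I recommend running it as written.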